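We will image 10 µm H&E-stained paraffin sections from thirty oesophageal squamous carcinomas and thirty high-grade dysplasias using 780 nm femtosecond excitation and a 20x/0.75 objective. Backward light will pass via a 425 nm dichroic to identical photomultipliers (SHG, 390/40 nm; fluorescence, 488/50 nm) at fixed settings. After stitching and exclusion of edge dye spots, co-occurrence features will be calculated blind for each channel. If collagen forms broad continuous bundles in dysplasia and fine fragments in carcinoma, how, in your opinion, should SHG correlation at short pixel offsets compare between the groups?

The obvious expectation is higher short-offset SHG correlation in dysplasia. Co-occurrence correlation measures how well one pixel's intensity predicts that of a neighbour. Within broad, continuous bundles, nearby pixels usually sample the same structure, whereas a small step among fine fragments often crosses from collagen into background.

The H&E stain is the feature that might undo this, because eosin fluoresces strongly under two-photon excitation and labels cytoplasm as well as collagen. If enough of that light reached the SHG detector, the texture would describe general staining instead of fibre architecture. However, 780 nm excitation produces SHG at 390 nm, and the filter passes only about 370 to 410 nm. Eosin emits mainly around 550 nm, so both the 425 nm dichroic and the bandpass filter reject it. The stain can also absorb some SHG, but the loss through 10 µm should be modest and is shared by both groups. Correlation is normalised to intensity variance, so modest changes in overall brightness have little effect on it.

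The straightforward expectation holds. A 0.75 NA objective gives roughly half-micrometre lateral resolution, ample to distinguish bundles several micrometres wide from fine fragments. Dysplasia should show higher SHG correlation that decays slowly with distance, while carcinoma should show lower correlation with a steeper fall. The separation should be clearest at offsets larger than the optical blur but smaller than the width of a typical bundle.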